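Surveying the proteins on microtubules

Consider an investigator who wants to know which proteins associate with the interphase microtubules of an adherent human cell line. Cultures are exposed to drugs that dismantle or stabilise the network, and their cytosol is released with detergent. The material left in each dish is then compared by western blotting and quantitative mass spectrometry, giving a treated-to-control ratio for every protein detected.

The usual approach treats the nocodazole sample as a fixed background to subtract, but that background itself responds to the drug. Nuclei and other insoluble structures can recruit proteins during treatment, so:

Measured change = gain on other retained structures − loss from microtubules.

Thus tubulin falls while dynein, dynactin, BICD2 and LIS1 rise, apparently by moving to the nuclear envelope, which outlasts extraction. Dynein can serve neither as a loading standard nor as a marker of microtubule loss. The procedure must allow for both directions.

1. Establish the nocodazole dose by staining tubulin, beginning with 6 µM for one hour. Some stable microtubules will persist. Also prepare vehicle and taxol (6 µM, 30 minutes) cultures.
2. Apply 100 mM PIPES pH 6.9, 5 mM MgCl2, 1 mM EGTA and 30% glycerol, containing 0.1% each of NP-40, Triton X-100, Tween-20 and 2-mercaptoethanol, for five minutes at 4°C. Solubilise the retained material in 8 M urea.
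3. Verify that nocodazole reduces tubulin and either EML4 or MAP4.
4. Combine equal amounts of isotope-labelled residues and obtain normalised log2(drug/vehicle) ratios from replicates. Order proteins by nocodazole depletion and assess microtubule annotation enrichment in sliding windows of ten. Place the threshold where ten consecutive windows lack enrichment.
5. Take depletion to suggest microtubule association, and accumulation, especially of a whole complex, to suggest relocation. Taxol may enrich binders modestly, but it displaces MAP4 and EB3, so enrichment is not required.
6. Locate candidates by imaging with and without nocodazole, before and after extraction. For those that accumulate, examine the nuclear rim first.

An unchanged or increased signal does not exclude binding, and weak binders may be washed out. The fractionation pattern derives from one human line, although envelope recruitment of dynein and LIS1 has independent support. Measure its size by blotting the cells in use, and do not expect it in co-sedimentation assays that discard nuclei first.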